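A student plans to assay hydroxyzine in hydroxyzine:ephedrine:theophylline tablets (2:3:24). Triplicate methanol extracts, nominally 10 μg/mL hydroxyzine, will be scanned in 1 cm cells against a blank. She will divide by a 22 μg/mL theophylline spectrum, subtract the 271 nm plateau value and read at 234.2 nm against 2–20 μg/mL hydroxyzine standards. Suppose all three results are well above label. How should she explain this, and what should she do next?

Let's start with what ratio subtraction needs. Dividing by a theophylline spectrum turns theophylline's contribution into a constant, which we measure where the other drugs barely absorb and then subtract. That works for mixtures whose components all fit within the instrument's linear range. Here, 10 μg/mL hydroxyzine brings 15 μg/mL ephedrine and 120 μg/mL theophylline.

Theophylline absorbs roughly 0.055 per μg/mL near 271 nm, so we expect an absorbance of about 6.5 in a 1 cm cell. An ordinary instrument will be limited by stray light at around 2 to 3. Our divisor reads a comfortable 1.2, so the plateau should be 120/22, or 5.45, but will appear to be roughly 2.5 or less. At 234.2 nm, theophylline absorbs much less strongly and is recorded more faithfully. We therefore subtract too little and count the leftover theophylline as hydroxyzine, potentially inflating the result severalfold. All three extracts share that error, while pure hydroxyzine standards look fine.

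Could ephedrine or excipients be responsible? Ephedrine absorbs weakly at 234 nm and would need to rival hydroxyzine's signal to produce a large excess, which is unlikely at this ratio. Excipients might add some background, but we have no reason to expect anything comparable to the plateau error.

She should explain the result as probable photometric saturation, which gives no evidence of overstrength tablets. We would inspect the raw 271 nm peak for flattening, then rescan extracts, divisor and standards in 1 mm cells, bringing the peak to about 0.65. Alternatively, she can dilute sixfold, but hydroxyzine then falls to 1.7 μg/mL, below her calibration range, so she would need a known hydroxyzine addition that she later subtracts. Either route needs a flat plateau and good recovery from a synthetic 2:3:24 mixture. If the small hydroxyzine signal remains too imprecise, she should use HPLC.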